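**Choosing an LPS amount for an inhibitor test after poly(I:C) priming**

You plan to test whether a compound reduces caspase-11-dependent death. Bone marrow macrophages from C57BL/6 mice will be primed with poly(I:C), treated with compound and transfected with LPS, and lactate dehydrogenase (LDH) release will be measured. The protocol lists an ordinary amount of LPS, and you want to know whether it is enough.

The listed amount is appropriate. A stronger challenge is needed when the survival of whole mice is used to claim caspase-11 inhibition, since primed animals require TLR4 to die below approximately 25 mg/kg LPS. Your readout is pyroptosis in primed, transfected macrophages. That death does not need TLR4, so blocking the receptor will not mimic inhibition of the caspase.

Prime all wells alike, then add a concentration series of compound, with vehicle and an inactive analog alongside. Transfect as usual. Include mock-transfected wells for background, LPS without transfection reagent to confirm that death requires delivery into the cell, and compound alone to reveal toxicity. Lyse a set of wells with detergent to define maximum release.

Calculate percent cytotoxicity as 100 × (sample − background) / (maximum − background), and plot it against compound concentration. As with any cellular assay, use binding or enzyme measurements to identify the protein that the compound acts on. Run the plate with your standard amount of LPS.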